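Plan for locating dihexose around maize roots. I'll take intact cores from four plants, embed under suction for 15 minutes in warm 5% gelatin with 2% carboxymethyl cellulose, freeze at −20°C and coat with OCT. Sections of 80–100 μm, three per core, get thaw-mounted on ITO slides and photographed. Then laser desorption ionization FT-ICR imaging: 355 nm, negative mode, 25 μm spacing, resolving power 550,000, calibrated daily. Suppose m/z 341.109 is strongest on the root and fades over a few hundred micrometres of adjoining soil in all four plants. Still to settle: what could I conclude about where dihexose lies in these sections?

Deprotonated dihexose, C12H21O11, has a calculated m/z of 341.109. At this resolving power, with good calibration, the formula assignment is well supported, although sucrose, maltose, trehalose and other isomers remain indistinguishable.

One possible alternative source is the preparation itself, since carboxymethyl cellulose has a glucose backbone that might yield a fragment of the same formula. To explain the image, however, that background would have to peak on the root and fade outwards in all four plants. Embedding medium should be most abundant in pores and around the core, OCT lies outside, and the slide is uniform. Gelatin and OCT are also poor sources of that formula, whereas maize roots are rich in sucrose. Background could add a floor but is unlikely to create this pattern, and pixels containing only medium provide a direct check.

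Ion yield also differs between tissue and mineral soil. This could considerably distort the step at the root surface, so intensity ratios are not concentration ratios. It is a much weaker explanation for a repeated, gradual decline within the soil over many pixels.

Sugar can also move during preparation. Fifteen minutes in warm aqueous medium allows diffusion over roughly several hundred micrometres, and slow freezing followed by thaw-mounting can release sugar from damaged cells. That is comparable to the halo's width, so it matters for any claim about living roots. It does not invalidate a description of where the sugar lies in the finished sections.

The supported conclusion is that, in these sections, dihexose signal is concentrated on the root and extends into adjoining soil, declining over a few hundred micrometres, consistently across four plants. The root is its likeliest source. Attributing the halo to exudation, or giving its width in undisturbed soil, would require comparison with rapidly frozen cores prepared without wetting or thawing.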